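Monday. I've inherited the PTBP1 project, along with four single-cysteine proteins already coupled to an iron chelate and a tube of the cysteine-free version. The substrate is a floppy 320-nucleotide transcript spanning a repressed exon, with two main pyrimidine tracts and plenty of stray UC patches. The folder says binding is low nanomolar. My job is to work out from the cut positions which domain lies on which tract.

My instinct is to keep everything pure so that nothing soaks up radicals. But then those UC patches lie bare, and PTBP1 can cut wherever it lands. I want competitors there. Dilute nuclear extract probably provides them, and the drop in stray cutting can be worth the lost radicals.

So I'll put snap-cooled RNA at 0.1 µM into 9% splicing-competent extract plus 1 mM ATP and 20 mM creatine phosphate. Can I economize on protein, given the affinity? I shouldn't, because it now faces competition. I'll try 0.9 and 1.2 µM.

After 40 minutes at 30°C and a chill, the tubes get 5 mM fresh ascorbic acid and 0.025% peroxide for ten minutes on ice. Then I quench and do primer extension. My denominator is mock-conjugated cysteine-free protein, also in extract. Normalized ratios reaching 2 are strong, and I'll repeat anything at 1.2–2.

This rests on a single qualitative precedent, so I need a set without extract too. Before assigning domains, I'll check that mutating each tract removes its cuts.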